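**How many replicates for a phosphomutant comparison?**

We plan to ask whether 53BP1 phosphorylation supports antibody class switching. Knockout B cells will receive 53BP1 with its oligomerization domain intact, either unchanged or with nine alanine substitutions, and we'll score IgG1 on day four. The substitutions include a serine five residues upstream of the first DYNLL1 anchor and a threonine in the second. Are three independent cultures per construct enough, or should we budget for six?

**Best answer**

Before counting cultures, notice that some residues you're removing also sit where a partner binds. When one component serves two purposes, taking it away exaggerates whichever purpose you had in mind. Stripping calcium from bacterial spores makes it seem an essential germination signal, probably because traces are separately needed as a cofactor.

Your second purpose is holding DYNLL1, which 53BP1 needs for efficient end joining even when its foci still form. I'd suspect that weaker binding would reduce switching too, and you would blame missing phosphates. Six cultures would only measure that confusion more precisely.

Sparing an anchor doesn't spare the site. The upstream serine substitution weakens DYNLL1 binding, probably by altering the bound strand, and compounds the threonine substitution. Keep both anchors, at least five residues before each and a short stretch after each out of your main mutant. Budget for separate serine, threonine and double mutants, alongside the parent and an anchor-disabled control. Check all for partial binding losses by co-immunoprecipitation, then use a pilot's variation in switching to set the replicate number.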